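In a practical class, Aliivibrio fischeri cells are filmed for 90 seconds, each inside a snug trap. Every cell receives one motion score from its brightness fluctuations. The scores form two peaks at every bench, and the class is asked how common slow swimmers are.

Does the lower peak's area give the answer? It may overstate it, because confined swimmers can pass through long sluggish spells. Every bench would repeat that error.

What should you calculate first? Divide the standard deviation in sliding 5-second windows by an empty trap's. Plot this for each cell and look for visits to both levels.

Which cells count as slow? Count those that stay below the boundary between the windowed modes nearly throughout, and state the observation time. The overall share of low windows measures time spent slow, so report it separately.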